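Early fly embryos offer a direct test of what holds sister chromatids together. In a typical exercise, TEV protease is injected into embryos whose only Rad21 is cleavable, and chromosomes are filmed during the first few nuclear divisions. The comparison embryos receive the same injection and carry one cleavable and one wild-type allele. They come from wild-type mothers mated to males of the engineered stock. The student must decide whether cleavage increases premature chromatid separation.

Protease-treated heterozygotes can be misleading controls when cleavable subunits have already been built into the structure. Destroying those subunits may give a partial phenotype despite the normal allele, although the evidence is mixed and each system should be checked against a buffer injection. In these early divisions, however, cohesin is supplied by the mother, and the comparison embryos have wild-type mothers. They contain no cleavable Rad21 for the protease to destroy. Use them as negative controls in the ordinary way, and compare the proportion of embryos showing premature separation in the two groups.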